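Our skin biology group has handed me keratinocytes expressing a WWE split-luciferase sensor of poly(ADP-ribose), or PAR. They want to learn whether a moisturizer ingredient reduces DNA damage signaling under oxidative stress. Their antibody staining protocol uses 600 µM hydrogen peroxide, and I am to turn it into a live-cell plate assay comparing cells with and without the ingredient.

First I'll titrate peroxide far below their staining dose, halving from 200 µM down to about 3 µM. The sensor's useful span at 30 minutes is roughly 12.5–50 µM. Stronger challenges suppress its light, so 600 µM could leave me no response to protect against. Those figures come from osteosarcoma cells, and I need to locate the rising stretch in keratinocytes myself.

I'll seed eight wells per condition at 10,000 cells each. The following day I'll expose them for 30 minutes, swap in medium containing 150 µg/mL D-luciferin, and read at four minutes.

I also want a companion line with nonbinding R163A WWE on the N-terminal fragment, since the ingredient might affect luciferase. For each line, I'll express mean treated light as a multiple of mean vehicle light. Protection should blunt the sensor's increase without moving the mutant, whereas dimming in both means interference. Before trusting either result, I'll check that blocking PARP decreases the signal and blocking PARG, which removes PAR, increases it.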